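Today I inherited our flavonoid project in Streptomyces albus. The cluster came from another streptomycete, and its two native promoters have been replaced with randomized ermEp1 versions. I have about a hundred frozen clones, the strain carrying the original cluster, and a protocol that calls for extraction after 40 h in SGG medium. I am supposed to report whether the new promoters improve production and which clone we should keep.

Strong ermEp1 derivatives can make production start later and last days longer, despite being called constitutive. If onset moves from roughly 12 h to 24 h, my 40 h extraction could catch only the beginning. I will therefore screen the freezer stocks near 90 h.

My main job is then to draw complete curves for the leaders and the original strain. I need triplicates, 12 h spacing, additional points between 12 and 30 h, and at least 96 h of culture. I will log each flavonoid and dry mass, place onset between the last blank and first detection, and compare strains at their individual plateaus.

Matching reporter cultures will give me promoter activity over time, once I subtract the promoterless signal and divide by dry mass. I will verify that against cluster RNA. The delay has only limited support, so these curves must tell me whether it applies here.

I will keep whichever clone makes the most product, even if one promoter is modest, and use single swaps to examine the balance between operons.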